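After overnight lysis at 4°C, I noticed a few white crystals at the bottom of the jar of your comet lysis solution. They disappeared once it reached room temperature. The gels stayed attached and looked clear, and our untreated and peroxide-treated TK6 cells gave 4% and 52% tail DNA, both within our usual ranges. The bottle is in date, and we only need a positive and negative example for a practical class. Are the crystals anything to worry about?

No, they are nothing to worry about. Comet lysis solution is very concentrated, and a little salt or detergent can come out of solution overnight in the cold and redissolve on warming, just as you saw. Your clear, attached gels and normal values of 4% and 52% show that lysis worked, so those slides will make good negative and positive examples, and you can keep using the bottle.

If you prepare more slides, follow the same procedure. Should the bottle itself show crystals, let it reach room temperature and swirl until clear before pouring, then chill only what you need. Keep the jar tightly covered, since evaporation encourages crystals.

If the class is some days away, put the neutralised slides in ethanol for about five minutes, air dry them and store them in a dark box. Stain them on the day so the comets are bright.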